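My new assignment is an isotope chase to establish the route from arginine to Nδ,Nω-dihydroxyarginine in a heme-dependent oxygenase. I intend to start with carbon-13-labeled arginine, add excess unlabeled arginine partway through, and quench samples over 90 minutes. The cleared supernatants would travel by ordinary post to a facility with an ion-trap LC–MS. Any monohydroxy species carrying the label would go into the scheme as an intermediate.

The label will tell me that a molecule began as labeled arginine, but not whether it passed through the dihydroxy product on the way. That matters because a week at room temperature empties these supernatants of dihydroxyarginine and raises their monohydroxy signal. The likeliest explanation is enzyme-free reversion, which would carry the label straight into my supposed intermediates. A blank without enzyme makes no product, so it cannot test this.

I need sealed replicates of protein-free supernatant, with an internal standard distinct in mass from my tracer. I will read them at once, after 90 minutes and after seven days at room temperature. In the trap, fragments matched to synthetic standards can distinguish the coeluting Nδ and Nω isomers.

For each isomer, is the 90-minute gain, alongside dihydroxy loss, fast enough to explain the fresh amount? If so, breakdown becomes my leading assignment. Otherwise, I will search the earliest time points for direct formation. The seven-day gain alone cannot decide it.

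I will take the enzyme to the facility, run this check first and inject the chase samples promptly.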